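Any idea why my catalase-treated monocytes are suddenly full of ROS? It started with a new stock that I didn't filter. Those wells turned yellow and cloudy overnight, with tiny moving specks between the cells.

That's almost certainly bacterial contamination from the unfiltered stock. Bacteria explain the yellow, cloudy medium and moving specks, and monocytes respond to them with an oxidative burst.

Discard the plate, the stock and any medium it touched, clean the hood and incubator, and exclude those data. To confirm the source, first incubate a little stock in antibiotic-free medium overnight beside a medium-only control.

Make fresh catalase, dissolve it fully, pass it through a 0.22 µm low-protein-binding filter and aliquot it aseptically. Filtering the old stock or adding antibiotics won't rescue it, because endotoxin remains and will still activate monocytes. If ROS stays high in clear cultures with the fresh stock, test it for endotoxin or switch to a low-endotoxin lot.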